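Blend a part that changes with parts that don't, and the change loses both its size and its address.

Drug formulators meet this when a suspension's average particle size holds steady while sparse needles grow, probably at the expense of the finest crystals. Light scattering reports the small majority, and may not even sample the needles.

Psychologists meet it in an illusion where a brushed rubber hand feels like an extra limb. Substituting a left hand for a right reduces the sense of owning it, while the doubled touch largely survives. Average those two answers and the effect fades. Neither summary reveals where the action is.

Now consider a genomics project.

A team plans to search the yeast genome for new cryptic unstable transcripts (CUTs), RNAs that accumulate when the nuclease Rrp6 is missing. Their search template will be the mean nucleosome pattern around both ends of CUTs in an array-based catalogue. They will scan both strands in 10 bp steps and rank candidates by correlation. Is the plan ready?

The template is another blend, with doubtful catalogue entries in the place of the needles. About one in five array-defined CUTs is not confirmed by RNA sequencing. These entries, probably including stable RNAs, contribute most of a mild nucleosome gap at the 3′ end. The template would present that gap as typical, and might therefore favour the wrong transcripts.

The team should first retest every entry, using replicated, strand-specific sequencing of normal and Rrp6-deficient cells under matching conditions. Entries with a sustained rise of about twofold or more count as confirmed, and faint ones remain undecided. They should plot confirmed and unconfirmed entries separately, check that nearby cutoffs give the same picture, and build the template from the confirmed set.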